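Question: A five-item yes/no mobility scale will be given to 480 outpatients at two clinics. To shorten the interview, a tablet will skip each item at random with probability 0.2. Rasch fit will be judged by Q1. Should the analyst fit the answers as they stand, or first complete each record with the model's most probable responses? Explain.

Model answer: One might fear that the frailest patients will leave the most gaps, but the tablet chooses the omissions without regard to mobility.

What matters is that one option submits predictions to a test designed for observations. Real outcomes sometimes go against the odds, whereas a most probable outcome never does. A table padded with such predictions therefore departs from the very model that supplied them.

Here, a patient with a 40% chance of managing stairs would always be entered as unable, and one with a 60% chance as able. Item counts within score groups become too extreme, and Q1 would blame the scale.

The analyst should fit the answers as they stand, using marginal maximum likelihood. With a fifth missing, inserting the most probable responses makes a 5% test reject a true Rasch model more often than not, and estimating the parameters afresh does not repair this. Using only observed answers brings the rate down to roughly 10%. As that is still above nominal, a rejection should be cross-checked among patients who were asked all five items.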